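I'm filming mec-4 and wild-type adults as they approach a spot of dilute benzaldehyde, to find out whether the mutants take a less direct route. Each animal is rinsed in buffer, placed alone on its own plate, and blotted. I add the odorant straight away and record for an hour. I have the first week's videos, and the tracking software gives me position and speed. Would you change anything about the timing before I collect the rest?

Keep your timing. Rinsed mec-4 worms cause trouble in population assays because they cling together for around 15 minutes while the odor spreads. In that setting, you would let both strains scatter before adding odorant. You have one animal per plate, so there is no clump to escape from.

Continue adding benzaldehyde right after blotting, with the same interval for both genotypes. For each approach, divide the straight-line distance covered by the path length. Report speed separately, so that slow crawling is not mistaken for poor steering, and include solvent-only recordings.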